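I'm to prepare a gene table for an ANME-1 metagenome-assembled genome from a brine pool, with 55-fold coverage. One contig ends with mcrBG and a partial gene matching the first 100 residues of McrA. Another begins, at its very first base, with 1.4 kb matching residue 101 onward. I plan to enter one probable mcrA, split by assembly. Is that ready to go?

I'm counting from automated calls, and a tool that overlooks some forms of a gene will undercount it. A short mcrA away from mcrBG recalls the ANME-1 case in which the caller lists a truncated duplicate, set between integrases, and misses what remains of the operon copy.

For that reading, I'd need a gene that is short in its own right, with flanking DNA on both sides, or two sequences covering the same positions. Mine runs straight off its contig, and the piece beside mcrG supplies exactly what it lacks. Together they make about 1.7 kb, one ordinary gene, and both are already accounted for. I'll enter one probable split mcrA, as planned.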